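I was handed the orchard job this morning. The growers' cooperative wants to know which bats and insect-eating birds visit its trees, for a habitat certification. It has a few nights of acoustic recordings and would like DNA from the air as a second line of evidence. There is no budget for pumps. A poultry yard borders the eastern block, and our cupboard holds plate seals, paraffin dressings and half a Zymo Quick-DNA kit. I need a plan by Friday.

I'm tempted to use up the cupboard, but whatever I catch has to amplify. The seals would probably give me a mess of bands that I couldn't troubleshoot away. Paraffin could halve my list, and so could cotton if I extracted it with Zymo. I therefore need both dry sterile cotton gauze and DNeasy Blood & Tissue.

I'll hang twenty 7.5 cm squares on decontaminated steel rings from exposed branches, collect them two days later and freeze them at −20°C. Each goes whole into an hour's lysis, with no beads. I'll elute with 50 µL twice, resting the first for five minutes.

I want mammal primers with a human blocker alongside general vertebrate primers. I'll start at 40 cycles, inspect the gel and pool triplicates.

Finding chicken won't prove much, nor will a high DNA concentration. My yardsticks are wild taxa per square and the accumulation curve. I can't call any undetected bat absent.

Little is known about how well this transfers to orchards, so I'll first hang size-matched cotton and paraffin together and randomize the kits.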